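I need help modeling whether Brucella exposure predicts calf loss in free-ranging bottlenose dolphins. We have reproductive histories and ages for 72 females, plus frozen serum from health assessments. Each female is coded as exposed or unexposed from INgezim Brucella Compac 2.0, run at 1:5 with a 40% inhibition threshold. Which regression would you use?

Redo the exposure coding before fitting anything. At 1:5, roughly a fifth to a quarter of unexposed dolphins may test positive, probably through nonspecific blocking, which could hide a real association.

Retest with 5 µL serum plus 95 µL diluent, retaining the 40% threshold. This 1:20 dilution should clear the spurious reactions, whereas 1:40 risks missing infected females. Support for it is limited, so check known-negative and culture-positive dolphin sera at 1:5, 1:10, 1:20 and 1:40. Then fit a logistic regression of calf loss on corrected exposure and age, with a random effect for mother.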